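Hours after a wall-labelling probe is washed away, bacteria inside host cells can retain the same total fluorescence. Their walls are nevertheless being rapidly replaced. A reservoir of probe replenishes what is lost, and blocking incorporation exposes the turnover.

Images of the internalised IL-10 receptor also hide movement. Little receptor is caught in autophagy-marked compartments unless trafficking and degradation are slowed, probably because each stay is short. In either case, occupancy is a poor guide to throughput.

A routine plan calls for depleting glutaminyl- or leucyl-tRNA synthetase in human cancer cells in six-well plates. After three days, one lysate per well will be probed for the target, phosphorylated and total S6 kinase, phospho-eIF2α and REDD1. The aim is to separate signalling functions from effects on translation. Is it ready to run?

This plan also relies on occupancy, which can stay constant when entry and exit change together. REDD1 corresponds to the wall label or receptor, while phospho-eIF2α watches only one inhibitory pathway. No shared mechanism is established, but both blots can miss a synthesis loss of about 70%, making a translation defect look like a signalling function. Add these steps before starting.

1. On day three, label each knockdown and a non-targeting control with [³⁵S]methionine/cysteine for two hours in complete medium.
2. Include background wells given 100 µM cycloheximide 30 minutes earlier.
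3. Using acid-precipitable counts per cell, calculate (knockdown − background)/(non-targeting − background).
4. If synthesis falls, bracket the deficit with cycloheximide for three days, replacing drug and medium daily.
5. Check whether this reproduces the change in phosphorylated over total S6 kinase, and confirm with lactimidomycin.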